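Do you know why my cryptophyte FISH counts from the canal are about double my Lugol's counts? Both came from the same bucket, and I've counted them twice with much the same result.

Most likely FISH is picking up small, colourless cryptophytes, both the CRY1 lineage and others. These can be abundant in fresh water, but in Lugol's they usually pass as unidentified flagellates.

Measure about 100 cells in each preparation. If the excess is mostly below 5 micrometres, that fits. Confirm by scoring probe-positive cells for chloroplast autofluorescence, checking that known pigmented cells still fluoresce after processing, and report the colourless ones separately. A CRY1 probe may miss most of them, so subtracting CRY1 won't reliably give a photosynthetic count.

If larger cells are missing too, suspect incomplete settling or losses in storage. Settle 10 mL of freshly fixed sample for 24 hours and count at 400 times or more. Less likely is false FISH signal from canal debris, so run a nonsense probe and require a DAPI-stained nucleus.

For photosynthetic cryptophytes alone, an autofluorescence count on a fresh glutaraldehyde-fixed filter is the best tiebreaker.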